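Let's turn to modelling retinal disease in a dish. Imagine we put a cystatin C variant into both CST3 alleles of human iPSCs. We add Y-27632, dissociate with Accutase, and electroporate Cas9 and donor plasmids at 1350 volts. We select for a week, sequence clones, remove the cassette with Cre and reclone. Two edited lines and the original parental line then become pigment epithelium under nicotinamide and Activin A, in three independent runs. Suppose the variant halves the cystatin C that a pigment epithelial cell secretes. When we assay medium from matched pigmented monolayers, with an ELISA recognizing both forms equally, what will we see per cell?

I start by asking what separates the edited lines from their parent besides the variant. They have been electroporated, selected and cloned twice, and the parent has not. That history would not cancel in a ratio, and three differentiations of the same lines would simply repeat any lasting effect. Could it have disturbed pluripotency enough to change the resulting epithelium?

The stresses of Accutase, Y-27632 and electroporation are transient, and many divisions and weeks of differentiation lie between them and the assay. Cloning can fix a genetic or epigenetic oddity, but a damaged line would most likely reveal itself by differentiating poorly, and I am comparing matched pigmented monolayers. To hide a halving, some remaining difference would have to double cystatin C output per cell in both edited lines. Modest clonal variation is plausible, but a shared twofold shift is unlikely.

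I also wonder about the editing scar, since both lines would share it. A retained selection cassette could alter CST3 expression, but Cre has removed it. The remaining loxP site should do little, assuming the usual placement away from splice signals and regulatory elements.

The measurement itself looks sound. The ELISA sees both forms equally, and both alleles carry the variant, so no wild-type copy dilutes the effect. With the same collection time, medium volume and sampled compartment, and any medium background subtracted, concentration divided by cell number should track secretion.

I therefore expect both edited lines to show about half as much cystatin C per cell in the medium as the parental line, with some scatter between clones and runs. That would reasonably be attributed to the variant, although the medium alone would not tell me whether less protein is made or more is retained or degraded inside the cell.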